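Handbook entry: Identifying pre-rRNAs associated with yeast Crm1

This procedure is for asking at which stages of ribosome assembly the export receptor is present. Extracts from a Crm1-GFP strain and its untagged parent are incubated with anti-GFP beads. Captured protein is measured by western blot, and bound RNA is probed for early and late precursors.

A blank northern could wrongly suggest that Crm1 binds nothing, because standard Tris/acetate/magnesium/Triton buffer can lose all its pre-ribosome associations despite suiting assembly factors.

1. Bind and wash in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and 0.2% NP-40, with protease and RNase inhibitors. This recovers 35S, 27S and 20S without added Ran.
2. Include every ingredient, since the decisive one is unknown.
3. Require 27S and 20S enrichment before interpreting any absence, because they mark known cargoes.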